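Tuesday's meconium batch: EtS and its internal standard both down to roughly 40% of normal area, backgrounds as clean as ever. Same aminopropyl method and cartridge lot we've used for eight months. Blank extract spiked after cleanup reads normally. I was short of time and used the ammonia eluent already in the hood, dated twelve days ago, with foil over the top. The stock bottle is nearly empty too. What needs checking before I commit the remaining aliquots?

The old eluent is the likely culprit. Ammonia escapes readily under foil, and weakened eluent leaves EtS on the aminopropyl sorbent. Your normal post-cleanup spike puts the loss in the extraction and clears suppression and the instrument.

Before using any more specimens:

1. Make fresh eluent, preferably from an unopened ammonia bottle, since the nearly empty one may have lost strength too.
2. Extract blank meconium spiked before cleanup, in duplicate, with the old and fresh eluents. Include a post-cleanup spike as your recovery reference. Normal areas with the fresh eluent alone settle it.
3. Elute the old-eluent cartridges again with fresh eluent, collecting separately. Finding the missing EtS there confirms the cause. If you kept Tuesday's cartridges, try those first.
4. If fresh eluent doesn't help, analyse the load and wash fractions for breakthrough, and check the conditioning and loading solvents for a mix-up.

Go ahead once recovery and a low QC are back in their usual range. From then on, make the eluent on the day and keep it tightly capped.

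You may not need to repeat all of Tuesday's batch. The internal standard fell along with EtS, so the ratios should hold. If the QCs, ion ratios and your internal standard area limits pass, repeat only the negatives and those near the cutoff.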